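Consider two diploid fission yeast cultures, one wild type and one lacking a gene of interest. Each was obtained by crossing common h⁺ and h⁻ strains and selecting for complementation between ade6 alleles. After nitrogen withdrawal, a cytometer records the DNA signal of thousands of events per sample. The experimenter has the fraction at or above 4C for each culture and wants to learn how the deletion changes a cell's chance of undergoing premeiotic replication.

1. Begin with what selection guarantees. Growth without adenine requires both ade6 alleles but places no demand on mat1. Meiosis, however, requires expression of both P and M.

2. Divide the events into classes. Let u be the fraction that are single cells expressing one mating type, which should stay at 2C. Let c be the fraction that are mated cells or clumps, which register at 4C or higher. The remainder express both types and have replicated with probability p.

3. Add their contributions. After mitotic divisions finish and before spores appear, the high-DNA fraction is approximately F = (1 − u − c)p + c.

4. Notice the ambiguity. Reading F as p assumes that u and c are negligible. A large u imitates arrest, while c imitates replication. Neither is well quantified, and both may vary between cultures, so a wild-type control cannot cancel them.

5. Fix each allele's identity. The mixture probably arises because mat1 keeps switching. Use prototrophic mat1-P and mat1-M parents that both bear H1Δ17, which prevents this.

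6. Require both alleles. Link natMX to one and hphMX to the other, and put the test deletion in each parent with a third marker. Mate on malt extract and transfer a day later to yeast extract with both drugs. Together with step 5, this does most of the work, reducing u and the mating part of c.

7. Remove the remaining clumps. Grow fresh colonies, starve them, and gate on single cells. With u and c now small, F approximates p.

8. Test the assumptions. The role of switching is inferred, because these strains also differ in selection. Check that starved cells activate both map3 and mam1 fluorescent reporters and that wild type sporulates without mating.

Finally, p measures replication alone. Microscopy must establish that the cells are meiotic, and a uniform population need not be tightly synchronous.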